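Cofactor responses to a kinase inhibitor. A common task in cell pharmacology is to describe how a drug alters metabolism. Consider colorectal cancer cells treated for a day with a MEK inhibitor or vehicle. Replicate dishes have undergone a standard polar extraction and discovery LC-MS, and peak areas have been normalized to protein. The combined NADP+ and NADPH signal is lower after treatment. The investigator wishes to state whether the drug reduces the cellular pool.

These data support only a provisional answer. Both cofactors are subject to degradation and interconversion in generic extracts. Because treatment can alter extract composition, vehicle controls may experience different losses and ion suppression, and the apparent change can oppose the true one even when both peaks agree. The frequency and exact cause of this error are not established. The following procedure tests for it.

First, inspect related compounds, including precursors, pentose phosphate intermediates and products of NADP-dependent reactions. Discordance is a warning, whereas concordance is inconclusive.

Second, prepare approximately five fresh replicates per condition, with companion dishes for protein. Reanalysis of stored material would retain the original losses.

Third, preserve the cofactors at harvest, since all later steps depend on this. Replace the medium immediately with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Hold on ice for about three minutes, then add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Brief acidification inactivates enzymes, and prompt neutralization spares NADPH. Centrifuge cold.

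Fourth, perform targeted LC-MS on the day of harvest. Each form requires its own freshly prepared calibration curve, preferably with an isotope-labeled internal standard introduced during extraction.

Fifth, extract spare drug and vehicle dishes with solvent containing added NADP+ or, separately, NADPH. Examine conversion between forms and compute recovery = (spiked result − unspiked result) / amount added. The conditions must differ in recovery by much less than the proposed drug effect.

Sixth, compute total = (moles NADP+ + moles NADPH) / protein. Present individual totals, both components, and the fold change with its confidence interval. Where the methods conflict, adopt the validated value and document the conflict.

A contested finding needs independent support, such as reversal upon pathway activation. If pentose phosphate metabolism is involved, label overnight with [1,2-13C]glucose. After natural abundance correction, lactate M+1/M+2 estimates oxidative pathway flux relative to glycolysis, which is a different quantity from pool size.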